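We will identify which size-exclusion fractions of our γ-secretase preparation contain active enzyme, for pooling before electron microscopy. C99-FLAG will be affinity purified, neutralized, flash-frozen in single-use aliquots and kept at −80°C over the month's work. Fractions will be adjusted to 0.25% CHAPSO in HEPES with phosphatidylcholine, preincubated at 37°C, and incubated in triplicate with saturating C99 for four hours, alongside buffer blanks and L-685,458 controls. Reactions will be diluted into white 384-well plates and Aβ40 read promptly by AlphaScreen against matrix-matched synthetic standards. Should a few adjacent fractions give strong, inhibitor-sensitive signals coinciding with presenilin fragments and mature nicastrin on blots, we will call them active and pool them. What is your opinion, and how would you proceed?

What could make one fraction look more active than its neighbour without containing more working enzyme? Detergent and lipid come to mind first, since γ-secretase is sensitive to both and micelles can elute unevenly. Adjusting the fractions to 0.25% CHAPSO with phosphatidylcholine puts them in conditions that support activity. Small remaining differences might alter the peak's shape, but they are unlikely to create a strong, inhibitor-sensitive peak in the wrong place.

The substrate could also change over a month, because C99 is hydrophobic and prone to aggregation. Neutralizing it and freezing single-use aliquots at −80°C avoids prolonged acid exposure, refrigerated storage and repeated thawing, so I see little reason to demand fresh preparations. Four hours might take the strongest reactions beyond their linear range, but substrate is saturating, and you need only locate the activity.

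For the readout, uncleaved C99 shares sequence with Aβ40 and could contribute background or compete for an antibody. However, an Aβ40 assay depends on recognizing the newly cut end, every reaction receives the same substrate, and the standards are matrix-matched. Background or cleavage by a contaminating protease should largely persist with L-685,458. Synthetic peptide may not behave exactly like freshly generated product, but that would mainly shift the absolute concentrations. Dilution and prompt reading further limit detergent interference, evaporation and peptide loss.

Finally, activity does not show that every particle is active or structurally uniform. Still, adjacent fractions containing presenilin fragments and mature nicastrin provide independent evidence of processed, assembled complex, and the microscopy itself will reveal particle quality.

I would go ahead as planned and pool the adjacent fractions if the signals and blots coincide as described. I am quite confident that the risk of wrongly calling those fractions active is low.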